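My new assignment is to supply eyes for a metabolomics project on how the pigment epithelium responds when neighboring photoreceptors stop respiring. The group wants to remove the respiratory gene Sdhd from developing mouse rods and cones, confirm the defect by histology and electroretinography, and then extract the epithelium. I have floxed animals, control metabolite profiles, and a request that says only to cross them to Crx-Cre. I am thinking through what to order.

These profiles will arise from both the epithelium's response to its neighbors and any deletion within the epithelium itself. The 12-kb promoter Crx-Cre recombines there and in brain, so I could end up profiling mutant epithelium from sick mice with whorled retinas. Weak electroretinograms would still suggest success.

I will order the 219-kb BAC-Crx-Cre, confirm the construct, and require a tdTomato cross to show labeled photoreceptors and unlabeled epithelium. Its advantage has been shown for very few genes, so I will also check growth and retinal layering before extracting anything.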